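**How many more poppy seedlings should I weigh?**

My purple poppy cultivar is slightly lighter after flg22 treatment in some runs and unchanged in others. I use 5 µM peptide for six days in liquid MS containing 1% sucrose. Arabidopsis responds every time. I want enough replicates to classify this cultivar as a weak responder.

**Best answer:** Poppy growth inhibition can be faint or erratic in 1% sucrose, even when Arabidopsis responds reliably. Extra replicates would leave that masking in place. Switch to sucrose-free treatment medium, weigh at least eight seedlings per treatment, and repeat independently. Because the evidence for this effect is narrow, include an otherwise identically handled 1% set. Work out 100 × (1 − mean treated weight / mean mock weight) for each medium and run. Steady inhibition of around a quarter, seen only without sugar, would mean the weakness depends on your medium.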